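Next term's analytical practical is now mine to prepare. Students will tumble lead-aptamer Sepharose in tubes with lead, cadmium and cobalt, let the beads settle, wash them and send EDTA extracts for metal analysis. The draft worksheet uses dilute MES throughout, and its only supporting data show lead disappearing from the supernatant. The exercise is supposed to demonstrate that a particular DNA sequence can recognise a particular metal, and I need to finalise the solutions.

Almost any DNA takes up divalent metals in dilute MES, so disappearing lead does not demonstrate recognition. To suppress that binding, I will equilibrate and load the beads in plain 5 mM MgCl₂, pH 6.0, at 4 °C, then wash each 30 mg with 5 mL of that cold solution. Poly-T beads will run alongside. I am aiming for extracts containing about four fifths of the lead with aptamer, a tenth with poly-T, and little cadmium or cobalt. Those expectations come from packed beds, so I will first measure every fraction in tubes.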